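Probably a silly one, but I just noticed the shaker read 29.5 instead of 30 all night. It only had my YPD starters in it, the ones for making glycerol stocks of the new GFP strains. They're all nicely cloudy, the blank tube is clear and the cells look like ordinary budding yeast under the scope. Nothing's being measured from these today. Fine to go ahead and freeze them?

Yes, go ahead and freeze them. Half a degree is within normal shaker variation, and yeast grow perfectly well at 29.5°C.

Resuspend each culture, mix 700 µl with 300 µl of sterile 50% glycerol to give 15% final, and put the labelled cryovials straight into the freezer at -80°C before the cells settle. Since these are new strains, make a second vial of each and keep it in another freezer if you can. When you need cells, scrape a little from the frozen surface onto a plate without letting the vial thaw.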